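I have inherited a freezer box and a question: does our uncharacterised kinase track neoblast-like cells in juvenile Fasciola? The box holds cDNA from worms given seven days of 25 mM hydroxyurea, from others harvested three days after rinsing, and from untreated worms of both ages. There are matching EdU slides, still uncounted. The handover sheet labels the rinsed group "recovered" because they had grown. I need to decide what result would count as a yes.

I must count the EdU slides before trusting "recovered". After this exposure, bodies can grow while labelled nuclei stay scarce, so demanding a rebound could reject a real neoblast gene. I will divide EdU, nanos, argonaute and kinase values by their age-matched controls. If EdU and the markers stay low, a kinase that falls and stays low with them earns an in situ check. That expectation rests on thin evidence and is inferred from cell counts. I will require a rebound only under conditions where I can see labelling return.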